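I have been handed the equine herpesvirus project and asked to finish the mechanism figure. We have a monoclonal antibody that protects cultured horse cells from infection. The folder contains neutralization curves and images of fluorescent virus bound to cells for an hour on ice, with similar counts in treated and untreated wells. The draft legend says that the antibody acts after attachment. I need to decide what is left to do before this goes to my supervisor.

I cannot keep that legend yet. Chilled cells may mostly show tethering, and an inhibitor that looks inert there could still halve the particles retained at 37°C. That possibility is thinly documented, so I will test it. I will add pretreated virus at 37°C for 20 minutes, switch to medium with the same treatment, and fix 100 minutes later. I will count surface and internal particles together. With capsid and envelope labeled differently, I will separately score the envelope-free fraction. Only a normal total with a reduced fraction would justify claiming a purely post-attachment penetration block.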